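Can replicates agree closely and all be wrong? Bacterial films are measured by staining them and reading the dye that ethanol extracts. If treated films hold back more dye, every replicate understates their staining, and a second extraction with acetic acid is needed to reveal it. Repetition cannot restore what a method consistently leaves behind.

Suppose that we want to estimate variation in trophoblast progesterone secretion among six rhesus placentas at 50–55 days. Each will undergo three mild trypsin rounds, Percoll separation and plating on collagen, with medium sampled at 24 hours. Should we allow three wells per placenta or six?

Every well would come from the same unfinished extraction, which favours whatever is easiest to dislodge.

| Biofilm assay | Cell isolation |
|---|---|
| Ethanol extract | Rounds 1–3 |
| Retained dye | Trophoblasts still in villi |
| Acid extract | Rounds 4–8 |

Early pools are sparse and variable, and roughly half their cells carry both cytokeratin 7 (CK7) and vimentin. Differences in cell mixture could pass for differences among placentas, however many wells you use.

Change the harvest first. Dye fractions can be summed, but here you should keep only rounds 4–8. Limited evidence shows much higher yield and over 90% purity after Percoll and plating, with little stroma. Schedule five extra half-hour digestions in 0.2% trypsin at 37 °C with agitation, adding serum to 10% after each collection. Start with three assay wells per placenta, plus one to verify at least 90% CK7-positive, vimentin-negative cells.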